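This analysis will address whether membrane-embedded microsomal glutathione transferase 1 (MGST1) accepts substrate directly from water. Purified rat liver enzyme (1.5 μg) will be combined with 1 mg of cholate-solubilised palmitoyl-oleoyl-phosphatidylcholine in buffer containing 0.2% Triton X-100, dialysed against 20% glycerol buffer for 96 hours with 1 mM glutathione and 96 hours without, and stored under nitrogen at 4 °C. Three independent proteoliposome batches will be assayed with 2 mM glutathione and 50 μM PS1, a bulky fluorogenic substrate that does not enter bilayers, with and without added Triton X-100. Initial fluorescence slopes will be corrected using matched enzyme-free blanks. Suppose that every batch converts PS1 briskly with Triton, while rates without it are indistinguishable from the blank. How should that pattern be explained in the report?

Let's start with what Triton changes. It replaces the bilayer with mixed micelles, exposing parts of the enzyme that PS1 could not previously reach. Before crediting access, though, we should ask whether eight days of dialysis, half without glutathione, simply killed the enzyme. Brisk conversion by the same batches rules out wholesale irreversible damage. We would need an enzyme that is almost completely silent in phosphatidylcholine yet revives promptly in detergent. MGST1 normally works in a bilayer, and glycerol and cold storage protect it, so that is unlikely. A modest detergent stimulation would not turn a brisk rate into a blank.

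Could the active sites all face inward, hidden from PS1 and glutathione? We would need nearly all of them sequestered in every batch. Cholate dialysis generally gives mostly unilamellar vesicles with some protein facing each way, and even a 10 to 20% outward fraction should register against a brisk detergent rate. Orientation could therefore lower the signal, but is unlikely to abolish it.

So we report that membrane-embedded MGST1 does not detectably accept PS1 from water, while solubilisation makes its active site accessible. This supports entry of lipophilic substrates through the bilayer. We should give the detergent-free rate as an upper limit set by the blank, and note that one bulky probe cannot exclude aqueous access for every small substrate. Showing turnover of membrane-partitioning CDNB in intact vesicles with external glutathione would directly confirm that the embedded enzyme is active and accessible.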